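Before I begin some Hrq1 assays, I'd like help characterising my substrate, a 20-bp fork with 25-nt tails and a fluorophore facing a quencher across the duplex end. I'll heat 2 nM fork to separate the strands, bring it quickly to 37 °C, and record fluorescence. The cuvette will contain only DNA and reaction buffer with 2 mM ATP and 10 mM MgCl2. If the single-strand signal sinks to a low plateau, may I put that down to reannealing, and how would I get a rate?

Yes, reannealing is the right reading. A low plateau needs a second look when Hrq1 is doing the unwinding, because that enzyme opens about half as much of this fork when it meets DNA before ATP as it does the other way round. Your strands are separated by heat in a cuvette with no protein. There is no enzyme preincubation to reorder, so an ordinary annealing measurement will do.

1. Record two references at 37 °C in your buffer. The fluorescent strand alone at 2 nM gives the single-stranded signal, Fss, and unheated fork at 2 nM gives the duplex signal, Fds. Follow the lone strand for the full recording time so that you can correct for any bleaching.

2. Heat the fork to 95 °C for a few minutes in a capped tube. It is convenient to melt a small volume in low-salt buffer without magnesium, then dilute it to 2 nM in prewarmed reaction buffer.

3. Start recording immediately. Leave out any points taken before the temperature settles, since fluorescence itself varies with temperature.

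4. Convert each reading F into the fraction still single-stranded, using f = (F − Fds)/(Fss − Fds).

5. With the two strands at equal concentration, fit f = f0/(1 + k × C × f0 × t). Here C is the total concentration of either strand, f0 is the fraction unpaired at your first usable point, t is the time since that point, and k is the second-order annealing rate constant.

6. Repeat at 4 nM with matching references. For pairing between two strands, k should stay the same while the half-time, 1/(k × C × f0), falls by about half.

Run the experiment as you have designed it, attribute the decay to reannealing, and report k for this fork in this buffer at 37 °C.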